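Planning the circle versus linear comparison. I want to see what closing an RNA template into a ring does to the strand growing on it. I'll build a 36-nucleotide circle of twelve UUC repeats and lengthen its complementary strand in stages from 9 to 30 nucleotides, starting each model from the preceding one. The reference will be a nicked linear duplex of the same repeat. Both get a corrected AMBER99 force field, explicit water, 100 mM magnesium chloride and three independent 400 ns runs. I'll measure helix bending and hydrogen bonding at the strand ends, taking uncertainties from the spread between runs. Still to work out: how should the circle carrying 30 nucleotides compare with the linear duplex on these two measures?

Let's draw the ring and follow the strain. Thirty base pairs make roughly 8 nm of A-form helix, while the six unpaired template nucleotides can span only about 4 nm. Double-stranded RNA has a persistence length near 60 nm, so bringing those ends close enough costs, very roughly, tens of kT. Opening a terminal pair costs only a few kT, and it both shortens the rigid segment and lengthens the linker.

As we lengthen the strand, that strain can go into smooth bending, a local kink or opened ends. Each model also inherits its predecessor's shape, and 400 ns may leave some strain unrelaxed. Slipping by a whole repeat is unlikely on that timescale and would not relieve the geometry. Incomplete relaxation could therefore change how many pairs open, but the linear reference has no closure strain to release at all.

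Next we add the salt. Magnesium screens phosphates, eases bending and stabilises pairing, and its slow exchange means that initial ion placement can linger. Could a different brine erase our contrast? It would have to remove most of that bending cost or hold the ends shut against it. Much of RNA's stiffness comes from stacking and survives screening, and both systems have the same salt, so we expect it to shift the magnitude while preserving the direction.

Finally we turn coordinates into numbers. Peeled bases can form stray hydrogen bonds, so we count the intended Watson–Crick pairs at each end. We measure bending over the same paired core, so loose tails don't masquerade as curvature.

We should expect the circle carrying 30 nucleotides to be markedly more bent, with fewer terminal hydrogen bonds and probably a few pairs peeling at one or both ends. The nicked linear duplex should stay comparatively straight and paired, with only transient fraying.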